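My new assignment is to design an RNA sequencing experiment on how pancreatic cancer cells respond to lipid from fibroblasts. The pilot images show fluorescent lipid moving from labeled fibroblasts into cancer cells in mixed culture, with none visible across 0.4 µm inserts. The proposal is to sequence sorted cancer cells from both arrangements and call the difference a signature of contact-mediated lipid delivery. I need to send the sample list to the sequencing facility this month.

An insert reading reflects only the lipid carriers that get through its pores. Albumin and exosomes fit through 0.4 µm, while bigger microvesicles and free lipid droplets may be left behind. Our two arrangements could thus differ in access to large carriers as well as in contact, and sequencing would not separate those effects. I need to try unfiltered conditioned medium before I commit to samples.

First, I will give labeled, washed fibroblasts about 24 hours in medium without dye, setting aside their final wash to test for carryover.

Next, I will spin the collected medium for five minutes at 300 × g, keep whatever lipid floats, and examine it for surviving fibroblasts. This is where habit could ruin things. I must use it fresh, with no sterilizing filter and no harder spin.

Then I will add roughly 500 µL per well to cancer cells in a 24-well plate. Neighboring wells will get the same batch after 0.4 µm filtration, or the final wash. Inserts and mixed cultures will run at matching cell ratios. I will take confocal stacks at 6 and 24 hours to see internal label, and go longer if it is only starting to appear.

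Finally, I will compute 1 − (filtered / unfiltered) from background-corrected intensities to estimate what the filter removes. Filtering albumin-bound probe by itself will tell me whether the membrane just soaks up dye.

If only the unfiltered medium and mixed cultures show transfer, delivery does not require contact. The proposed signature would be misnamed, and I will add filtered and unfiltered medium to the sequencing list. If inserts also turn positive, small carriers contribute. If mixed culture alone works, contact remains a reasonable hypothesis.

There is little direct evidence that size explains such mismatches, so I will not label any sample a vesicle treatment until we have isolated and imaged the particles.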